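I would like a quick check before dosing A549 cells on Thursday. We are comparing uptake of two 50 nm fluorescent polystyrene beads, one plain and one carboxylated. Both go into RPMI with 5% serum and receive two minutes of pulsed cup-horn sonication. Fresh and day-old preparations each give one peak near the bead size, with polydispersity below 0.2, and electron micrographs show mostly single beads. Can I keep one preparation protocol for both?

Go ahead and dose with your shared protocol, keeping the settings you have checked. Identical sonication becomes a concern when a panel includes aminated polystyrene, which it can aggregate in serum-containing medium, and a vortex-only aliquot is then the way to find out. Your panel contains only plain and carboxylated beads, and your sizing and images show that both are well dispersed. There is no reason to develop separate treatments. Take your routine size reading on Thursday's suspensions and report it with the uptake results.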